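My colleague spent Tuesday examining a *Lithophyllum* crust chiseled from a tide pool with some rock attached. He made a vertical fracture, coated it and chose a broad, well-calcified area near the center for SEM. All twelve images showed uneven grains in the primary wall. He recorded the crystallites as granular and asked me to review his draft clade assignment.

A granular score taken from these images could wrongly exclude the crust from the Lithophylloideae. They show perithallus, which often looks grainy even in specimens with regular rhomboids in the hypothallus. Moving to the epithallus would usually bring the same problem.

I recommend returning to the hypothallial cells directly on the rock. If they are crushed, use the prostrate cells covering an old conceptacle near its pore canal. Zoom in between neighboring filaments and examine the outermost wall layer, leaving aside the radial rods and lumen granules. Look for packed rhomboidal plates around 0.3–0.4 µm wide, and judge them face-on, as they look rodlike from the side. Verify several cells and name the tissue. If no hypothallus survives, try epithallial and meristem side walls, and leave the shape undetermined if those yield only irregular grains.

Rhomboids with radial secondary rods would support the subfamily despite Tuesday's images. Experience varies among labs and the evidence is modest, so he should also compare these tissues in a DNA-identified crust.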